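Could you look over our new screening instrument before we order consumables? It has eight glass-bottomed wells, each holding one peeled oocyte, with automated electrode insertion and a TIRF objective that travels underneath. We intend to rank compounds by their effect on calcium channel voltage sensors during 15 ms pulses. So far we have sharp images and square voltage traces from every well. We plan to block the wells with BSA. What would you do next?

Replace the BSA with a polyethylenimine cushion. Membrane lying against glass charges slowly despite square electrode traces, so your pulses may fall short locally. BSA reduces sticking but barely widens the current path. This polymer, positive charge notwithstanding, maintains a saline-filled gap shallow enough for TIRF.

Incubate clean wells for 30 minutes with the 750 kDa form, at about 8.6 mg/mL in saline, then rinse and leave them filled. Its speed in your instrument is untested, so use di-8-ANEPPS to confirm that the undersides charge several times faster than the sensors move.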